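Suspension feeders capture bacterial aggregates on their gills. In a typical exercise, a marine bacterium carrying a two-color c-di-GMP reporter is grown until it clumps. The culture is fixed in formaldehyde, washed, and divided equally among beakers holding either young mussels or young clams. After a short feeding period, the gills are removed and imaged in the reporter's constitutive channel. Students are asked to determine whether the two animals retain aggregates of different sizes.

The constitutive channel is suitable for this measurement. Caution with c-di-GMP reporters applies when living strains express them to different degrees while aggregating in a host. A strongly inducing strain may then form abnormal groups, and its morphology must be established independently with an ordinary constitutive label.

In this exercise, both animals receive portions of one fixed suspension. The cells express nothing during feeding, and any influence the reporter had on clumping in the flask is shared by every beaker. The aggregates serve simply as fluorescent particles, so a reporter-free version is unnecessary.

Proceed with standard particle analysis. Mix the stock gently before dispensing it, and image a sample to record the starting size distribution. Photograph comparable gill regions at identical settings, using unfed animals to establish tissue autofluorescence. Subtract background, apply a common threshold, and convert pixel counts to areas. Record the number of aggregates in every animal and their median area wherever any are present. Finally, compare the species using independent beakers as replicates.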